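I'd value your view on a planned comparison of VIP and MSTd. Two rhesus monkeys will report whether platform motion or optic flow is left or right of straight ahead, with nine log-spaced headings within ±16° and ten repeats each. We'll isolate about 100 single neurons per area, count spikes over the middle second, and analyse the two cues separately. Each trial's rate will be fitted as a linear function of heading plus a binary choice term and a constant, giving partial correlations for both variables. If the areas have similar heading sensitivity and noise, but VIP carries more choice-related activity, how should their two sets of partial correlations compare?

VIP should show larger choice partial correlations in magnitude, while the heading partial correlations should be broadly similar between areas, for each cue. Compare absolute or squared values, since signs depend on each neuron's preference.

Heading and choice covary, but each partial correlation controls for the other variable, and mixed choices at near-threshold headings let you separate them. Curved tuning could leak stimulus variance into the choice term. However, tuning in both areas is generally broad and close to linear within ±16°, so the leakage should be small, and it would need to be much greater in VIP to create the difference. Expect VIP's distribution to spread further along the choice axis.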